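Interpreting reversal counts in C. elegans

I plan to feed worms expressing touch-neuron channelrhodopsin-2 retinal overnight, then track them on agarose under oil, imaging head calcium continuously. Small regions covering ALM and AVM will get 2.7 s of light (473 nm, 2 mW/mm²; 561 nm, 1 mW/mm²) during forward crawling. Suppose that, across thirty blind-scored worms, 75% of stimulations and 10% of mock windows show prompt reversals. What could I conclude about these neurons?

Besides opening channelrhodopsin, blue light can trigger innate avoidance through LITE-1, and unlit mock windows would not capture that. To explain the result, however, avoidance would have to add reversals in about 65% of trials. Responses to 473 nm at this intensity are generally weaker and slower than optogenetic touch responses, and these pulses are brief and cover only small body regions. A minor contribution is plausible, but most of the effect is unlikely to arise this way. Worms raised without retinal and given identical pulses would measure it.

Heating is less plausible still. A region of roughly 0.01 mm² receives about 30 μW from both wavelengths together. The nearly transparent worm, oil and agarose absorb little of that, giving warming far below a degree.

The continuous imaging light could weakly excite touch-neuron processes in the head, while oil and retinal feeding might alter baseline behaviour. All are present during mock windows too, where reversals occur only 10% of the time, so they cannot account for the difference locked to stimulation.

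The reasonable conclusion is that optogenetic activation of the anterior touch neurons, ALM and AVM targeted together, is sufficient to trigger reversals in most trials, about 65 percentage points above baseline. The experiment would not separate the two cell types' contributions or show that they are necessary for responses to real touch.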